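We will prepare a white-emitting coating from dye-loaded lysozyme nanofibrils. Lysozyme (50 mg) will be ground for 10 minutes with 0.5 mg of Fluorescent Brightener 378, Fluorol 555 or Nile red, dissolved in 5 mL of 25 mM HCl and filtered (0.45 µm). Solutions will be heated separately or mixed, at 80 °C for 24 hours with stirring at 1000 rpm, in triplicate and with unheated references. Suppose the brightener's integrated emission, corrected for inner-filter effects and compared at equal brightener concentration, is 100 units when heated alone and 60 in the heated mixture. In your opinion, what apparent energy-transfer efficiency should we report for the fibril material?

We start from donor quenching, where efficiency is one minus the ratio of donor emission with and without acceptors. That gives 1 − 60/100, or 0.40. Now let's suppose that number misled us, and ask what could have dimmed the brightener unnoticed.

Dye lost on the filter, dilution on mixing and absorption by the acceptors are covered by our concentration matching and inner-filter correction. Both samples also get the same acid, heat and stirring, so we aren't confusing fibril binding with transfer, as we might with only an unheated reference.

What remains is the brightener's local environment. Other dyes might displace it into less emissive sites, and mixing spreads it over more protein. To explain the whole result, these changes would have to cut its intrinsic brightness by 40%. But total dye loading stays at or below about 1% by mass, the host is the same, and spreading the donor out would tend to relieve self-quenching. A modest bias is possible, but a dominant one is unlikely. Meanwhile, that loading can readily put acceptors within a few nanometres of donors in shared fibrils, just where transfer works.

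Any brightener outside fibrils also contributes to our signal, so we are measuring an average over the preparation. These hydrophobic dyes should largely follow the aggregated protein.

We should report an apparent energy-transfer efficiency of 40%, specifying that it comes from steady-state donor quenching in the co-heated fibril dispersion and covers both acceptors together. A shortened donor lifetime would strengthen the mechanistic assignment, but we don't need it to report that value.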